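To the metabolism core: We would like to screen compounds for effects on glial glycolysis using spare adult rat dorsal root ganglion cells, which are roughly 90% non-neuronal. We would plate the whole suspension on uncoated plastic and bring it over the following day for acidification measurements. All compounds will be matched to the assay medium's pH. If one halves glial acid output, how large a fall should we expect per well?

Reply: Injection artefacts are what most users ask about, and matching the pH should deal with the main one.

Your forecast depends, though, on turning a proportion of cells into a proportion of activity. That conversion fails when a scarce population does much more per cell than an abundant one. Your remaining 10% are sensory neurons, and in overnight cultures they appear to supply most of the acidification as well as the oxygen consumption, probably because of their much greater size. Expect a small fall, possibly undetectable, and well short of the 45% that the counts suggest. You could discard effective compounds and mistake neuronal effects for glial hits.

This rests on little evidence, so please measure the split before booking a screen. Shortly after plating, wash several wells repeatedly with medium. Most neurons come away, while non-neuronal cells grip the plastic. We will run these beside unwashed wells with the same injections, then count with NeuN and DAPI, since an accidentally emptied well would also read low. The non-neuronal share is the background-corrected washed-to-mixed rate ratio, multiplied by the mixed-to-washed ratio of non-neuronal cells. If it is minimal, your unpurified wells are effectively an assay of neurons.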